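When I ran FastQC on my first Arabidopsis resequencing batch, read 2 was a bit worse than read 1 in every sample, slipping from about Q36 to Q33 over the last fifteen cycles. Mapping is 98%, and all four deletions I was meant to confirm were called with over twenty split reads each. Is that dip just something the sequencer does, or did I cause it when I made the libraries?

That's just the sequencer, and your libraries sound fine. Read 2 is normally a little worse because it is sequenced after the clusters have been through read 1 and resynthesis. Quality also slips towards the end of a read as molecules within each cluster fall out of step.

Q33 still means only about one error in 2,000 bases, so there's no need to quality-trim or change your prep. With 98% mapping and over twenty split reads for each deletion, you can go ahead and write up all four as confirmed.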